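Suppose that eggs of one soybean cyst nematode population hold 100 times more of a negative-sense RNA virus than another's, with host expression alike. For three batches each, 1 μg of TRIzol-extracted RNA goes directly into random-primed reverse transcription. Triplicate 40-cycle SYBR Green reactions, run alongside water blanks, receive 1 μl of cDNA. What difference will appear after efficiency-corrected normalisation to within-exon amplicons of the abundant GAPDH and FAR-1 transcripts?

TRIzol inactivates nucleases and releases viral RNA from nucleoprotein, but its phase separation also lets some genomic DNA through. Without DNase, that DNA reaches the PCR, where within-exon primers amplify it and SYBR Green reports it just like cDNA. Water blanks cannot reveal this, and it would inflate the references without adding viral signal.

The size of the effect matters, however. Each cell has only a few copies of these genes, against roughly hundreds to thousands of copies of an abundant transcript, and extraction removes most of the DNA. Its likely contribution is around a percent or less. Even a twofold distortion would require DNA to match the reference cDNA in one population while remaining negligible in the other.

Residual phenol, guanidinium or ethanol can inhibit the enzymes, but viral and host RNA share the same reverse transcription, and only 1 μl enters each PCR, so modest inhibition largely cancels. Random primers copy viral genomes, antigenomes and messages, so the assay reports total viral RNA in both populations.

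The normalised difference should therefore be about 100-fold, equivalent to roughly 6.6 cycles at perfect efficiency. A control without reverse transcriptase would confirm the small DNA contribution.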